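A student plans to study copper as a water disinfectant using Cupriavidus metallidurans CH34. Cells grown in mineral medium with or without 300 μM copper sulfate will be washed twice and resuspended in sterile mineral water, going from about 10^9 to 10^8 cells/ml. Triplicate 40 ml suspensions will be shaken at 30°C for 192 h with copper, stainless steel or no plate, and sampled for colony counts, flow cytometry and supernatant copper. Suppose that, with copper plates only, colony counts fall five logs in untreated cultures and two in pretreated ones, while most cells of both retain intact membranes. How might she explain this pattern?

Let's ask what each readout responds to. Colonies require division on agar, while the stain reports only whether membranes exclude dye. If no dormant survivors existed, we could still see this pattern, because copper can damage enzymes irreversibly without opening the membrane. So intact cells are candidates for survival, and we need another test to call them alive.

Could pretreatment copper carry over and confuse things? Two washes at roughly fiftyfold each, followed by tenfold dilution, take 300 μM to about 0.01 μM. Cell-bound copper might add a few tenths of a micromolar, probably well below what the plate releases. The pretreated steel and no-plate controls keep their counts, and extra copper would hardly explain better survival. Her supernatant measurements can confirm this and show whether both cultures received similar doses.

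We can therefore say that copper released from the plate removes culturability without widespread membrane rupture. Pretreatment leaves a thousandfold more culturable cells, most likely by inducing CH34's copper efflux and periplasmic detoxification systems beforehand. The remainder may be injured or viable but nonculturable, so five logs fewer colonies doesn't establish five logs of killing. She can test that by chelating the copper and attempting resuscitation at dilutions that exclude the remaining culturable cells.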